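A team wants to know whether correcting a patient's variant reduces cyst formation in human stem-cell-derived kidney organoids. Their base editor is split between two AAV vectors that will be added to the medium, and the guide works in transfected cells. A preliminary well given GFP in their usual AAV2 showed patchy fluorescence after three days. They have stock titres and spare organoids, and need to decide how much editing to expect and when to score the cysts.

A rushed experiment could suggest that correction does nothing to cysts when hardly any cells were corrected.

Editing requires both halves in one cell. If each reaches a fraction p independently, both reach p². If a fraction e of those cells is then edited, the edited fraction is about e × p². Uptake is not truly independent, so this is only a guide, but p = 0.1 gives a ceiling of 1%, whereas p = 0.9 gives 81%.

The capsid strongly affects p. In human renal monolayers, expect AAV6 to reach most cells, AAV2 around a tenth and AAV9 fewer still. Depth cannot explain a gap in flat cultures, so capsid choice comes before organoid size. AAV6 also labels organoids broadly, although that evidence is thin and visual. The procedure follows from this.

1. Obtain one reporter cassette in both AAV6 and AAV2, and reserve untransduced controls.
2. Dissociate and count sibling organoids. Calculate the volume in mL as cell number × 100,000 vector genomes per cell ÷ titre in genomes per mL.
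3. Deliver that volume into the medium of intact, suspended organoids, housed singly in a low-adhesion 96-well plate.
4. After 72 hours, image and dissociate them. Estimate p by flow cytometry of live single cells, with gates set on the controls.
5. Inspect cores in sections, using LTL and PODXL to check proximal tubules and podocytes. Confirm that the cyst-forming cells are labelled.
6. Package both editor halves in the winning capsid. Choose the lowest effective dose that preserves viability without raising injury markers.
7. Sequence the target and score cysts over several weeks, for example on days 10, 20 and 30.

Because e can be small, even bright AAV6 reporter coverage may translate into only single-digit percentages of editing. Unchanged cysts count against the hypothesis only if measured correction was high enough to affect them.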